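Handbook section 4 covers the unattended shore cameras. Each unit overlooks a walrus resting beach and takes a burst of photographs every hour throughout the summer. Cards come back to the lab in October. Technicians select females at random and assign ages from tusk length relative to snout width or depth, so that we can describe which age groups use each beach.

1. Open the entire burst for each selected animal, even if the first photograph looks fine. Slight tilt is hard to see without neighboring images.

2. Measure the photograph in which the tusk is closest to a right angle with the viewing direction. This step matters most, because apparent length is true length times the cosine of the tilt out of the image plane. At 25 degrees, about a tenth disappears, enough to put an animal in a younger class.

3. Divide by snout width for frontal views and snout depth for side views. Use the matching thresholds, since the two ratios differ.

4. Where only one photograph is usable, record 0–2, 3–5 or 6+ years. Frame choice may alter around a third of eight-class assignments, but few broad ones. Note in the report that some apparent 3–5-year-olds are probably adults.

5. Score a subsample on both the first acceptable and the best photograph, and record how often and in which direction classes change. The expected rates rest on little evidence and must not serve as correction factors.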